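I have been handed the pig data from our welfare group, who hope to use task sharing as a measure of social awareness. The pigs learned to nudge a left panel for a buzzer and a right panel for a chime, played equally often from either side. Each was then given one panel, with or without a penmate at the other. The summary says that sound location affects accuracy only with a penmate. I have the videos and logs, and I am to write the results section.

My first instinct, like anyone's, is to compare the two difference scores. But what would a lone pig do on hearing the other panel's sound? It has only ever been paid for nudging. If it nudges regardless, it gets half right wherever the sound comes from, and my solo zero is just 50% minus 50%.

So I need each pig's raw accuracy in each condition, plus its nudge rates to its own sound (H) and the other sound (F). Accuracy should equal (H + 1 − F)/2. Two rates near one would make the control useless.

If I find that, I will request go/no-go training with a central speaker, starting error-free, rewarding correct nudges and waits, and stretching the wait from a second to the full window. Then we repeat every condition, making sure H stays well above F. The location effect might turn up in lone pigs. Reports from other labs are mixed, and pigs may differ from primates, so I must check that directly.

Should the control fail with no chance of retesting, I will write that these data cannot establish co-representation.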